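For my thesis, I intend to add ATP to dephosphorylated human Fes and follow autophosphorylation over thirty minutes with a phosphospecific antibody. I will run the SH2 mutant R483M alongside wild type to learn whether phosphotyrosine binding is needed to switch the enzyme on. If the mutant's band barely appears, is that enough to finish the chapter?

Not yet. Besides abolishing binding, R483M moves NMR signals on the kinase-activating face of the isolated, unliganded Fes SH2 domain. Which change, if either, explains the poor activity remains unresolved.

Overlay peptide-free ¹H-¹⁵N HSQC spectra of the normal and mutant domains, collected identically, and locate the moved peaks on that face. Then compare the two enzymes' initial rates on a short unprimed substrate with no SH2 ligand, equalising enzyme amount and activation-loop phosphorylation. If R483M still lags, write that the result points to a defect independent of binding.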